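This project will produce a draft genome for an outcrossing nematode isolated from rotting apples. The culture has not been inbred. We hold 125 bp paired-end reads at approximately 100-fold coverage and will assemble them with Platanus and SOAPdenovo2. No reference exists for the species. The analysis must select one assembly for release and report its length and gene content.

Reads from outbred worms sample divergent alleles, which assemblers may emit separately. A minor setting change can thus yield a fragmented draft that is incomplete yet about 50% oversized. We will therefore assemble at consecutive parameter values, realign the reads, discard duplicates, and record depth and SNPs divided by length. The raw k-mer spectrum will supply expected size, coverage, and heterozygosity. Surplus length with depressed depth and heterozygosity will indicate expansion, and the local reverse will indicate collapse. We will release a contiguous draft matching expectations, since length filtering cannot recover lost sequence.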